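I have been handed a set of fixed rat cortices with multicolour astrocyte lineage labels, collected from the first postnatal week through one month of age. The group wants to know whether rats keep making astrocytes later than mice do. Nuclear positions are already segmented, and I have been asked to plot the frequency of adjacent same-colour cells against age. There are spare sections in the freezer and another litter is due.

I need to know how long sisters stay adjacent before this plot can say anything about birth. In mouse cortex, about a fifth of labelled astrocytes are paired from the first week to three weeks, when division is nearly over. Separation slows too. If rats behave similarly, I could mistake lingering neighbours for prolonged production.

So the species comparison must rest on Ki67 or EdU, scored identically in rats and mice. I will start with Ki67 on the spare sections.

I can still plot arrangement. I will assign sisters from colours rarer than 2%, calibrate clone spread, and use the measured rat nuclear diameter as my three-dimensional cutoff. Each animal gets 100 × paired cells / labelled astrocytes scored.

The mouse evidence is slim and comes from fixed tissue, so I cannot assume that either the percentage or the stalling carries over. In new pups, I will give EdU 24 or 48 hours before fixation at two early ages and measure sister spacing. Less spreading in older pups, with pairs outlasting Ki67, would point to persistence.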